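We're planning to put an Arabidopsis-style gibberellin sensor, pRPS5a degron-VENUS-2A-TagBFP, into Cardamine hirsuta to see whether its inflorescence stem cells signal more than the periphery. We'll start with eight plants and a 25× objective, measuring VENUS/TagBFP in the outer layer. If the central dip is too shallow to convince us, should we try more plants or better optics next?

Either would sharpen a ratio whose behavior without the effect you haven't measured. When a signal and its reference respond unequally to their surroundings, the quotient is biased however precisely you record it. In lead-based mass spectrometry of chlorine, phosphorus suppresses the reference ions more than the chlorine signal, so normalizing overestimates chlorine.

For you, the surroundings are the meristem zones. In Arabidopsis, this design produces a central dip with no degron at all, and the cause is unknown. I can only suspect the same in Cardamine, but you might make an artifact statistically significant and call it stem-cell signaling.

Your next experiment should be a degron-free Cardamine line with the same promoter, fluorophores, linker and localization, so start making it now. Verify meristem expression in the generation you'll image, and map its ratio under the sensor's settings. Then divide the sensor's mean center/periphery value by the control's. Add plants to both lines as needed, and claim elevated signaling only if that quotient is clearly below one.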